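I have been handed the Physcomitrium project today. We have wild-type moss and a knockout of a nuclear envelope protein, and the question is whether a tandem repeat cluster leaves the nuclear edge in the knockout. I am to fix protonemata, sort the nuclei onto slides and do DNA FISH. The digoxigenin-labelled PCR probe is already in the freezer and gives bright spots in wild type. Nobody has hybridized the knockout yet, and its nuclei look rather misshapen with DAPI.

My instinct is to protect those nuclei with 4% formaldehyde and trust the copy number. But fixation that suits wild type can erase a mutant's signal, even at an abundant repeat, so our bright spots guarantee nothing about the knockout.

I will begin at 0.1%. That value rests on qualitative evidence from one Marchantia repeat, so moss needs its own pilot. Both genotypes will get 0.1%, 0.3% and 1%, which means 125, 375 and 1,250 µL of 16% stock in 20 mL final volume, for 30 minutes under vacuum at one temperature.

For each, I will divide intact nuclei with signal by all intact nuclei. I want a single concentration giving high, similar fractions and unbroken DAPI outlines. If the knockout stays blank, I will probe spreads fixed in 3:1 ethanol and acetic acid, where a signal would point to my preparation.

Wild type must keep its familiar pattern, and I will compare nuclear size and shape before and after hybridization in both lines. Then I can measure edge distances in identically fixed samples, with detection rates alongside.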